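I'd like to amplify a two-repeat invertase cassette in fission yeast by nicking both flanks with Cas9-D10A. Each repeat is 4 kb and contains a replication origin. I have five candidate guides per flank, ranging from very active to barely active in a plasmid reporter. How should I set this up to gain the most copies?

A ranked list invites you to take the top setting for everything. Yet useful output often peaks below maximum drive, as harmful effects catch up. Adult lung organoids pushed hardest toward the gas-exchanging cell type show strong markers but, for unknown reasons, can be difficult to separate into living cells.

Your reporter score is like that marker: it describes one guide, and could overstate what the top two deliver together. In budding yeast, two strong nicks can fall short of their summed rates or fail altogether, perhaps because simultaneous breaks hinder repair. In fission yeast, that is only a suspicion.

Start with one strong nick opposite a moderate one, at roughly a third to half the solo rate, measured in your finished cassette. Include a weak partner too, since in budding yeast these can boost a strong guide greatly. Run both pairs beside the strongest pair, each guide alone and a no-guide control, in triplicate. If the pattern carries over, qPCR should show an unequal pair gaining most per generation.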